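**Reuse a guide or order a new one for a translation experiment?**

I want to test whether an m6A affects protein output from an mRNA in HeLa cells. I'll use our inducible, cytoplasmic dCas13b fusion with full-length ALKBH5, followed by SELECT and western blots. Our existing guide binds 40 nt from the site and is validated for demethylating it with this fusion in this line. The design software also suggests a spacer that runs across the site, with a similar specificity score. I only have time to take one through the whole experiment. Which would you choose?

Reuse the existing guide.

There is an editor for which I would tell you to span the site. When inactive Cas13a is joined by a short linker to the isolated ALKBH5 catalytic domain, covering guides can lower methylation where flanking guides fail, as is known from human embryonic stem cells. But a tethered enzyme's reach depends on the construct. You have full-length ALKBH5 on dCas13b, and your offset guide is validated with that fusion, at that site, in those cells. Switching would mean trading a working guide for an unknown one.

Here is how I would run it.

1. Confirm the identity of your guide and editor plasmids, and keep the induction conditions used for validation.
2. Set up replicate cultures of induced cells with the existing guide, uninduced cells, induced cells with a non-targeting guide, and cells with the existing guide and the inactive H204A fusion.
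3. Harvest RNA and protein from matched cultures at the same time, so the measurements describe the same state.
4. Run SELECT at the target and normalise to that transcript's abundance. More product means less methylation. Don't report the percentage increase as the percentage of m6A removed, and don't assume the mark is gone completely.
5. Assay any neighbouring m6A sites if that hasn't been done. An editor that works from a distance may alter those too, which affects whether you can credit one site.
6. Quantify the westerns within their linear range, and compare protein with mRNA levels. A protein change that simply tracks the mRNA is not evidence of altered translation.
7. Check the H204A samples before interpreting anything. If they show the same change, don't attribute it to demethylation.

Skip the new spacer, and spend your time on replicates and controls with the guide 40 nt away.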